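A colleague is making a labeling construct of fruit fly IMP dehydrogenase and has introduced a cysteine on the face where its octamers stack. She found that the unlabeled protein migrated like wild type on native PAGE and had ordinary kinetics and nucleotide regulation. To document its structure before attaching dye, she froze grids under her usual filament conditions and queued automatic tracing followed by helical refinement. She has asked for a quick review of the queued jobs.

Replace the first job with a blob pick sized to a single octamer. Use a box 1.5–2 times the octamer's longest dimension, include a larger pick for two stacked octamers, and classify without references or helical symmetry.

The reason is where the cysteine sits. A change on the stacking face can leave mostly separate particles, and tracing would then return junk or a rare polymer that misrepresents the construct. Her biochemistry does not rule this out. An octamer can be active and regulated without stacking, while slow gel bands do not prove that filaments persist through freezing.

She should also run parallel thermal melts and subtract wild type's melting temperature from the construct's. A substantial decrease would reinforce the concern without proving lost assembly, since folding defects have the same effect.

Such substitutions do not always remove filaments, and the precedent is slim and comes from another enzyme. She should therefore compare raw images with wild type frozen at equal concentration in identical buffer, and reinstate tracing if the construct shows filaments.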